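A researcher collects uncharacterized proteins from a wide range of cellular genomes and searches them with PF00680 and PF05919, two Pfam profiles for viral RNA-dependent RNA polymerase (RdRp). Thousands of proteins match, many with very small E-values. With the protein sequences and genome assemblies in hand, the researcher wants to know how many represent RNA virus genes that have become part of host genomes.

**Question 1. Why can the researcher not simply count the strongest matches?**

An E-value reflects resemblance to the sequences used to train a profile, whatever its name. The training alignments for these two have included maturases and other relatives of reverse transcriptase (RT). RTs abound in genomes and can match strongly over a good length, so stricter E-value or coverage cutoffs are unreliable remedies. A permissive search may overcount roughly tenfold. The RT share among very strong hits is not established and must be measured in the data at hand.

**Question 2. What separates the two kinds of protein?**

They are separated by making two profiles compete. Infer a tree from each source alignment, recognize its RdRp and RT groups through well-characterized members, and build a profile from each group. For every hit, calculate:

D = RdRp bit score − RT bit score.

Retain proteins with positive D, leaving near ties unresolved. Define a near tie using the D values of known RdRps and RTs that were kept out of training. An alignment with no RT group needs no splitting, although candidates should still be compared against RTs.

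**Question 3. What must happen before a final count is reported?**

First, discard proteins with strong RT BLAST matches or RT-like PalmScan cores. A match to an uncharacterized host protein is no reason for rejection, since that protein may itself be viral.

Next, demand at least two of these heuristic, partly redundant signs:

- PalmScan finds an RdRp core.
- The predicted structure exceeds 100 Foldseek bits against an RdRp.
- BLASTP exceeds 50 bits against a known RdRp.
- The RdRp HMMER domain score exceeds 50.
- The branch length to the nearest known RNA virus is below 1.5, in a tree that also contains RTs.

Finally, establish integration from flanking host DNA, and state how many candidates passed each stage.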